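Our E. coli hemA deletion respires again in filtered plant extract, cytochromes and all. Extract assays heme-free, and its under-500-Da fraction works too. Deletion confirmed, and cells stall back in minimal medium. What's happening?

The extract is probably supplying 5-aminolevulinic acid (ALA). HemA is needed only to make this precursor, so your mutant can import it and build its own heme with the rest of the pathway. Plants make ALA for chlorophyll and heme, and at 131 Da it passes your cutoff and escapes a heme assay. Less likely contributors are glutamate-1-semialdehyde, which HemL converts to ALA, and the later intermediate porphobilinogen.

The quickest test is to try a hemB mutant, which cannot use ALA. If the extract rescues hemA but not hemB, the activity is ALA or its immediate precursor, and rescue of a hemL mutant points to ALA itself, although hemL strains can be leaky. If hemB is rescued too, look for a later intermediate. Include unsupplemented medium and an ALA series of roughly 0.1 to 50 µg/mL, which also turns your hemA strain into a bioassay. Make the stock fresh, because ALA degrades at neutral or alkaline pH.

Without those mutants, measure ALA by LC-MS or by acetylacetone derivatization and Ehrlich's reagent, with spiked and underivatized extract controls, and check that there is enough to explain the growth.

If you need cells that stay heme-deficient in extract, switch to a hemB deletion. Maintain it with glucose for fermentation, since ordinary K-12 strains take up hemin poorly.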